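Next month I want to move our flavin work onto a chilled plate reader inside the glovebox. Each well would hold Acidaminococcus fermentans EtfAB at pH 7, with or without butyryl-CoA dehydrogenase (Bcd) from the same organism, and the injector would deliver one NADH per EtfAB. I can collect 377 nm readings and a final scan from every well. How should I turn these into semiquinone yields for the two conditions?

My instinct is to fit each scan with spectra of the individual proteins, but that could undercount the radical in wells as easily as in cuvettes. Wells containing Bcd should look almost static at 377 nm while reaching roughly one semiquinone per EtfAB, more than the wells without it. Binding probably dims the radical, though hydroquinone formation and NADH consumption may account for much of the flatness.

I'll first test whether the spectra add. I need to titrate EtfAB with dithionite to its highest 377 nm reading, then scan it alone, Bcd alone and the mixture, matching concentrations and fill heights. I'll repeat this with oxidized EtfAB, since a mismatch there would not be specific to the radical.

A mismatch or a flat trace means the yields must come from electron paramagnetic resonance (EPR). That requires replicate endpoints with and without Bcd, frozen anaerobically and recorded at 130 K with identical, nonsaturating settings. I'll convert the double integrals using dithionite-titrated semiquinone standards of 5, 10, 20, 40 and 80 μM. Since I expect flat traces, I'm booking the EPR time now.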